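Dear colleague,

Tags have lives of their own, and can turn up where the thing they represent is missing. Plant biologists map gene activity with a red protein meant to stay in an internal compartment. Some goes free, possibly through incomplete targeting, and enters adjacent root cells, so the active region looks too wide.

Immunologists trap single cells in tiny open particles that capture secreted antibody. During loading, antibody wanders through the shared liquid and marks particles whose occupants secrete none. They add a soluble blocker to catch it. Both groups risk reading a tag's history as evidence of a source on the spot.

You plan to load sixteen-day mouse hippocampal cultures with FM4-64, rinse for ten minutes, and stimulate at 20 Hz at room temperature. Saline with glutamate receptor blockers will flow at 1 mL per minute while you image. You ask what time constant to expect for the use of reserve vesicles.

Your readout also depends on a tag that can outstay its meaning, and such tags inflate whatever they are taken to show. Your dye is the red protein or the antibody, and the false positive is a vesicle that has fused yet still glows. Yours need not wander to deceive, because FM4-64 comes off slowly enough to be taken in again with the membrane. With good clearance I would expect about 30 seconds. Your plan may give longer, roughly double if half the dye stays, and you would think recruitment slow.

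The dye must get out before retrieval, and your flow only removes what is already dissolved. Add about 1 mM Advasep-7 or Captisol to scavenge it. The immunologists wash their blocker out before measuring, but you must keep yours flowing through baseline and every train. Labs have had mixed results, so compare coverslips with and without it. Finally, run the much faster-dissociating FM2-10 with scavenger, and improve clearance if it outpaces FM4-64.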